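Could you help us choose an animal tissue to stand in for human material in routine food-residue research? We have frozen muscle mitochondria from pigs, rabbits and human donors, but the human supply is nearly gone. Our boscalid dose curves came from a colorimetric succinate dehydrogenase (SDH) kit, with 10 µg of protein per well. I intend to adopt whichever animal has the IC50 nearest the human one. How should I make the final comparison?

Curves like yours usually arise from SDH passing electrons through an added quinone to a dye. Boscalid competes with that quinone, so each IC50 partly reflects the kit, and two species could agree by accident. The size of this bias for SDH is uncertain.

Spend your remaining human material on succinate:cytochrome c reductase, which needs only the membrane's quinone. Load all three preparations at similar uninhibited SDH activity, since activity affects IC50 and can vary at equal protein. In phosphate buffer with cyanide and rotenone, preincubate with 10 mM succinate and then boscalid, keeping DMSO equal. Add 50 µM oxidized cytochrome c, read at 550 nm, subtract a malonate blank and fit the IC50 relative to vehicle.

Next, titrate with 20 mM glycerol-3-phosphate replacing succinate. A far higher IC50 shows that the shared complex III step is not responsible. You can also test competition by adding 80 µM decylubiquinone to vehicle and partly inhibited wells, which should lessen percent inhibition.

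Choose the closest animal that passes the glycerol-3-phosphate control, and recheck for other compounds.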